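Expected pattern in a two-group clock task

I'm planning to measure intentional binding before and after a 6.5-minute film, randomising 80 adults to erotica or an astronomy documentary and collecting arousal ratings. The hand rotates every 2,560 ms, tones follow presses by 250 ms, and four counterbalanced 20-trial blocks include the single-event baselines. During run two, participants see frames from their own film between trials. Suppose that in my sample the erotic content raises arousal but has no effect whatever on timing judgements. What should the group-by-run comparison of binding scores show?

Let's follow one timing judgement. A press or tone occurs, the participant pairs it with a hand position, remembers that position and reports it. We convert the error to time at about 7.1 ms per degree, then subtract the matching single-event baseline. Any constant perceptual lag or reporting bias drops out, leaving the action and tone shifts that make up binding. Finally, we subtract run one from run two and compare groups.

Could the pictures survive those subtractions? They appear only in run two and might distract people enough to change binding. But both groups get pictures, so that effect joins practice and fatigue in the main effect of run and cancels from the interaction. The astronomy frames may also be darker, altering how quickly the hand is seen. With frames in all four blocks, that lag enters baseline and operant judgements alike. To survive, it would have to differ between those trial types by an appreciable amount, which is unlikely with the same clock display.

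So we should expect no group-by-run interaction beyond sampling noise, even though arousal ratings rise more with erotica. Both groups should show binding, with presses judged later and tones earlier than baseline, and any change between runs should be roughly parallel.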